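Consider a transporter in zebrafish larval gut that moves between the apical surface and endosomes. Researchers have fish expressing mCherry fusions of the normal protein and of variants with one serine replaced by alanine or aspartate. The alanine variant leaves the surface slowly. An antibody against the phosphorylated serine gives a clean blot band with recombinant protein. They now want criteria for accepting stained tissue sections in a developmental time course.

It is tempting to demand apical staining in normal fish and none in either mutant, but that rule could discard good sections. The slow exit of the alanine variant suggests that phosphorylation accompanies internalization. The abundant surface protein may then be unphosphorylated, whatever the recombinant band shows.

Begin by blotting normal, phosphatase-treated, alanine and aspartate proteins together. If aspartate is recognized while the alanine and dephosphorylated forms are weak or blank, try it as a positive control. Its epitope survives phosphatases, so its apical staining shows that antibody reaches that surface.

Next, stain normal fish with and without a treatment that visibly holds mCherry in endosomes. Measure intensity and overlap with mCherry separately at the surface and inside. Give the same treatment to alanine fish and to knockouts also lacking any relatives that share the epitope.

Accept runs in which recognized aspartate follows its tag, trapped normal protein gains staining, and negatives do not. Set cutoffs across independent runs. Evidence for this pattern is narrow, so verify it with your antibody, remembering that trapping might itself induce phosphorylation.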